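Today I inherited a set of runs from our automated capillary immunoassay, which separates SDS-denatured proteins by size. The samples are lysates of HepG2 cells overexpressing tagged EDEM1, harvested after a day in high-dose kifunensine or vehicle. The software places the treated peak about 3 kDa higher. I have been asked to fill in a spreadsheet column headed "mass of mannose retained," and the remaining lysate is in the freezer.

Peaks move when either sugar or polypeptide is added, and a capillary cannot distinguish these any better than a gel. EDEM1's slowly processed signal sequence could supply 2–4 kDa, much like untrimmed mannose. Long kifunensine treatment can leave even deglycosylated EDEM1 migrating slowly, though the evidence is slim and delayed cleavage remains conjecture.

So I will rerun both denatured lysates together, with and without complete PNGase F digestion. My spreadsheet estimate will be the peak separation before digestion minus the separation afterward. I will list any remainder as unexplained by mannose.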